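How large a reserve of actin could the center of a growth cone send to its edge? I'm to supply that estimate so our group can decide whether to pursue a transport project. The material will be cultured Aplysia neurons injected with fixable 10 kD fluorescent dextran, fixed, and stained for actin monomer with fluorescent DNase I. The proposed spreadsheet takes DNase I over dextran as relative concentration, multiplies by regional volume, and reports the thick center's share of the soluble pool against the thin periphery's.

I must first measure how much staining survives live detergent extraction in each region. In cultured Aplysia cones, the periphery loses most of its signal while the center retains a greater proportion. Our spreadsheet would book all that retained signal as actin free to travel. Dextran accounts for thickness, but it cannot make this distinction, so the reserve could look too generous.

Here is my bench list for two sister coverslips.

1. I'll fix the first for 20 minutes in 4% formalin in artificial seawater with 400 mM sucrose and permeabilize afterward.
2. I'll extract the second alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 10 mM KCl, 100 mM NaCl, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, about 20% sucrose, about 10 µM phalloidin, 10 µM Taxol and about 10 mg/mL BAPTA, roughly 1000 mOsm overall.
3. I'll rinse it once in PIPES-based buffer and fix it for 20 minutes in that buffer plus 4% formalin.
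4. I'll stain both with 5 µg/mL fluorescent DNase I, image them identically and remove background.
5. I'll divide the extracted mean by the fixed-first mean, once for the center and once for the periphery.

If both fractions are small, they hardly affect the shares, and if they're equal, they cancel. Either way, the spreadsheet can run as proposed.

Otherwise, the fractions go beside the estimate, and I repeat with longer extraction and a mitochondrial marker that survives Triton. I can't simply deduct the remainder, because some of it could be real monomer that is slow to leave. If it keeps shrinking, I'll deduct nothing. If it plateaus over the marker, my first attempt will be to mask mitochondria in marker-labeled, fixed-first cones and redo the ratios. If it plateaus somewhere else, I'll record its origin as unknown and confirm the gradient with a second monomer probe before recommending the project.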